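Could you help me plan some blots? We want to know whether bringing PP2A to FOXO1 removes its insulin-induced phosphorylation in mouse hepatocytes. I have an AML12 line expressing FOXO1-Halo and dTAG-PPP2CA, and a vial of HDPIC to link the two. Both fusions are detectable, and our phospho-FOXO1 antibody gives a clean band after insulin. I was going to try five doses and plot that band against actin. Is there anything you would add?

Add total FOXO1 to every blot. Chloroalkane Halo-dTAG bridges such as HDPIC can deplete the Halo fusion without detectably dephosphorylating it, and your plot would count that as success. This happens with TFEB-Halo, although the same phosphatase acts rapidly on TFEB through a non-covalent bridge. Halo recruitment reportedly works for some other substrates, so FOXO1 needs its own test.

1. Express the target with active dTAG-PPP2CA, inactive dTAG-PPP2CA H118Q, or dTAG alone. The mutant can express poorly, so adjust transduction until levels match.

2. Treat all three lines with vehicle and your five doses. Calculate abundance as all FOXO1-Halo signal, including any smear, divided by actin. Separately, divide phospho-signal by total FOXO1-Halo. Include lambda phosphatase-treated lysate to see how far the dephosphorylated fusion moves.

3. Accept a shift or a lower phospho-to-total ratio only if it needs both compound and active enzyme. Fading across all three lines indicates compound-driven depletion, whose size you must measure yourself.

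4. If you get only fading, keep PPP2CA and replace Halo with bromoTAG, bridging it to dTAG with non-covalent BDPIC. Start at 100 nM for two hours, then vary dose and time, since these conditions come from TFEB. Either tag orientation is worth trying. Do not assume that high doses will lose activity through a hook effect.

5. Confirm bridging by co-immunoprecipitation and by competition with a 10- to 100-fold excess of a non-degrading ligand for either tag. Wash out BDPIC and look for phosphorylation to return. One to four hours is a reasonable first window, though FOXO1 may differ.

6. Repeat at endogenous expression, where the effect may be smaller. Measure nuclear entry and target gene expression separately, because a dephosphorylated transcription factor can reach the nucleus yet do little there.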